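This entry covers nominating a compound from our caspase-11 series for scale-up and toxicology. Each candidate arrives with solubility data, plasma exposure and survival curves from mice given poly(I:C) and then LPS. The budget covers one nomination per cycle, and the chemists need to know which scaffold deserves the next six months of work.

1. Rank only curves from challenges that also bring primed Tlr4−/− mice to humane endpoints. Priming alone can leave death dependent on TLR4, letting a receptor blocker win.
2. Otherwise, titrate around 25 mg/kg LPS in PBS, watching beyond 48 hours, and adopt the lowest qualifying dose. Thresholds may differ between colonies and lots.
3. Require a Casp11−/− advantage, but accept roughly one survivor in four. Chasing majority survival risks restoring TLR4 dependence.
4. Nominate a candidate that also protects Tlr4−/− mice, because TLR4 blockade cannot explain that benefit.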